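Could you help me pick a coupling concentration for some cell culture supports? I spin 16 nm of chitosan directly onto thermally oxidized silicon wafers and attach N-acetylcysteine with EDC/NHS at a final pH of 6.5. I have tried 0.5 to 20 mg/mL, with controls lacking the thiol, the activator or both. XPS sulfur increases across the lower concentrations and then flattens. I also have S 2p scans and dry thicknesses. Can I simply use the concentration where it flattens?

Your chitosan sits on silicon oxide, which does not bind thiols the way gold does. On gold, excess thiol appears able to displace a very thin adsorbed film by attaching to the metal, so extra sulfur can signal a lost coating. Your wafers offer no such competing reaction, and reading the sulfur curve as a loading curve is reasonable.

Go ahead with the ordinary analysis. Use well-rinsed samples and multiply total sulfur by the fraction of S 2p area near 164 eV, which leaves out oxidized sulfur and sulfonate buffer residue. Use the thiol-free wafers to check the background, since silicon loss features can fall in this region. Compare the result with your activator-free control to judge how much reagent is simply adsorbed.

Plot the values against concentration and take the lowest one that matches the plateau within replicate scatter. Your thickness readings serve as routine quality control, and there is no metal thiolate to screen for. Finally, incubate the selected supports under your culture conditions and confirm that the coating and its thiols last as long as your experiment.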